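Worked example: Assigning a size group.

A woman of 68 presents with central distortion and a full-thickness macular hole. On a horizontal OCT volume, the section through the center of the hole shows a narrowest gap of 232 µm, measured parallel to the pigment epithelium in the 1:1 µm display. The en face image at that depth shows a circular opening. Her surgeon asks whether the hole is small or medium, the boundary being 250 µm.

Most readers would first compare 232 with 250 and call the hole small. In this eye, they would be right.

A value so close to a boundary deserves a second look when the hole is oval or its shape is unknown. Minimum linear diameter is the narrowest gap in the widest meridian, and an oval's long axis usually runs in some direction other than horizontal. Widely spaced lines can also straddle the center. Either circumstance lowers the reading, sometimes enough to change the group, and centered radial sections are then the remedy.

Here, however, the opening is circular at the level of its waist, and the measured section passes through its center. All diameters of a circle are equal, so the ratio of perpendicular to widest gap is about one, and turning the scan would reveal nothing wider. Adding an allowance for scan direction would only overstate the size.

Record a minimum linear diameter of 232 µm, note the horizontal scan and round outline, and classify the hole as small.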